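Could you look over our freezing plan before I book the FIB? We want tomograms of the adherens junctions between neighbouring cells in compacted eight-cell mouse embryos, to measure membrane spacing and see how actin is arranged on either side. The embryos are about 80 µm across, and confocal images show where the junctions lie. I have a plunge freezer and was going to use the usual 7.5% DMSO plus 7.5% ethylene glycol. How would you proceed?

Go ahead with 7.5% of each. That dose becomes excessive when it is carried over to isolated blastomeres, which are about 35 µm across and vitrify in 2.33% of each. The surplus then costs contrast for no benefit. Your target, however, is the junction between cells, so the embryos must stay whole. You are freezing the very specimen that the usual recipe is meant for, and the single-cell dose would risk crystalline ice.

1. Remove the zona with about 10 seconds in acidic Tyrode's solution, then pass the embryos through five drops of KSOM.
2. Keep them away from trypsin and EDTA, and use a pipette comfortably wider than the embryo, so that the contacts survive handling.
3. Raise the cryoprotectants gradually in KSOM to limit osmotic stress. Use 1.75% of each for 3 minutes, 2.33% for 3 minutes, 3.5% for 6 minutes and finally 7.5% for 3 minutes.
4. Transfer the embryos in 2–3 µL of the last solution onto glow-discharged 200-mesh gold R2/2 grids. Leave plenty of room between them, since neighbours slow each other's cooling.
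5. Start with a blot of about 6 seconds at 25°C and 95% humidity, then plunge into liquid ethane.
6. Mill lamellae across the boundaries between cells, using your confocal images as a guide to likely positions.
7. Inspect the first lamellae for crystalline reflections before committing to a long collection. If they are vitreous, record tilt series wherever both membranes are clearly visible.
8. Reconstruct the tomograms, measure spacing perpendicular to the membranes and trace the adjacent filaments. Record which embryo each junction came from, because junctions within one embryo are not independent replicates.

Whole embryos are slow to mill, so budget for only a few tomograms from each, and allow for lamellae that miss a junction.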